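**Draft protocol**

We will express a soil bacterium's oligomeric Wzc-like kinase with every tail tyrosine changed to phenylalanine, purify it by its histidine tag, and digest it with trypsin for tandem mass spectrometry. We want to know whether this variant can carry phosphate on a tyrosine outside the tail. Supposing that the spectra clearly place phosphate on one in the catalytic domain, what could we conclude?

**Comments**

The substitution alters residues that may also join subunits, and such edits can disturb more than intended. Tail hydroxyls probably stabilise these oligomers, so phenylalanine can imitate phosphorylation and invert conclusions about polysaccharide output.

That error requires treating the mutant as a proxy for unphosphorylated wild type. Your question concerns a chemical fact about the variant itself. Its oligomer may well be loosened, but loosening cannot make a phosphate appear in a spectrum unless the phosphate is there. You could conclude that this variant can be phosphorylated outside its tail. Proceed as drafted.

1. Purify with the usual phosphatase inhibitors, then digest.
2. Search the spectra against the mutant sequence, allowing phosphorylation.
3. Confirm the position from fragment ions on either side, and report the site.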